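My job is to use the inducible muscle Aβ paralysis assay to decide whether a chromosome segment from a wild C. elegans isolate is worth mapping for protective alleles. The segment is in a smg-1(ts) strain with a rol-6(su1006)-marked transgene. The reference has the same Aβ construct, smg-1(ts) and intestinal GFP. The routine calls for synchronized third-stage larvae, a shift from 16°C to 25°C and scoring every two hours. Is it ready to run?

I want to attribute any difference to the segment, but the strains also differ in the tag used to follow the transgene. When two things change together, the measurement contains both effects, and repetition can't separate them.

Here the segment always comes with rolling. I'd have guessed that worms which already move badly would succumb sooner, making any protection more convincing. The known tendency goes the other way, so a useless segment could look protective and send us into months of mapping.

Rollers paralyze later than intestinal GFP strains carrying the same construct. Nobody knows why, and the evidence covers only a few strains, so I have no standard number of hours to subtract. The plan isn't ready until both sides share a marker.

I'll replace the reference with a smg-1(ts) strain carrying the same Roller-marked Aβ transgene without the segment. After a pilot to locate onset, I'll score three populations per genotype, totaling over 100 worms, in at least three runs. Mapping will depend on the difference in time to 50% paralysis between those two Roller strains within each run.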